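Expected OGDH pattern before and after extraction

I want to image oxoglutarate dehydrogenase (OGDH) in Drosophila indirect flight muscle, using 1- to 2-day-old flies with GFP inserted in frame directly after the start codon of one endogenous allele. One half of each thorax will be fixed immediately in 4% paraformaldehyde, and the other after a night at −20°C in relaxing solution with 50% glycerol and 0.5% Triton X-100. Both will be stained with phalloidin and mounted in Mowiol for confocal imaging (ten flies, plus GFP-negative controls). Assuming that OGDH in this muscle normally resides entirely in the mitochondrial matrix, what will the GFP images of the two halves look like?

OGDH enters the matrix using a cleavable amino-terminal targeting sequence. Inserting GFP directly after the start codon puts a folded protein in front of that sequence, which will very likely block import. The fusion should remain in the cytosol, while the untagged allele supplies mitochondria with invisible, functional enzyme, so the flies may look healthy.

Immediate fixation will trap the fusion where it lies. Glycerol and Triton will permeabilize the membranes and let soluble protein escape before fixation. Any fusion that sticks to myofibrils could remain, perhaps as bands, but this would say nothing about native OGDH. To see the true distribution, tag the carboxyl terminus and check it against a mitochondrial marker.

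With your present construct, expect the immediately fixed half to show diffuse cytoplasmic GFP around and along the phalloidin-stained myofibrils, with the mitochondria appearing as darker spaces. The extracted half should be much dimmer, approaching the GFP-negative controls apart from any bound residue. Neither half should show the normal mitochondrial pattern.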